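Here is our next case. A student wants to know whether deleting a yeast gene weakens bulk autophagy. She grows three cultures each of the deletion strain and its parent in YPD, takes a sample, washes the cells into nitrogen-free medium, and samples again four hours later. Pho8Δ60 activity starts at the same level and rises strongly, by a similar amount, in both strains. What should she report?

She should compare the increases directly and report no detectable defect under these conditions. For each culture, she divides activity by protein and subtracts the starting value from the four-hour value. Then she expresses the mutant's mean increase relative to the parent's, with a confidence interval, so that we can see how large a defect might still have escaped her.

When would similar readings deserve more suspicion? Think of someone seeking modest autophagy in fed, rapidly multiplying cells. Growth there continually thins out the activated enzyme, and a real difference can sink into the background even if both strains multiply equally fast. That person should block division with hydroxyurea for four to eight hours before trusting a negative.

But look at where our student's cells spent those four hours. They had no nitrogen source, and such cells barely divide. The enzyme they activated stayed with them and accumulated, just as the assay requires. Adding an arresting drug would only introduce another stress. Her ordinary comparison answers the question she asked.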